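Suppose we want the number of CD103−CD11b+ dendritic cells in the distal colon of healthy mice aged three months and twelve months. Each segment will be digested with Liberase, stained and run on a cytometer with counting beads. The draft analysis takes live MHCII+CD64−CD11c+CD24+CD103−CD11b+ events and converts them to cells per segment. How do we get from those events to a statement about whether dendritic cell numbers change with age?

Begin with what produces an event in that gate. A cell enters because it has the chosen markers, and in healthy adult mouse colon three populations qualify.

Let C be the number of conventional dendritic cells (DCs), which are CD14−CD26+. Let D be the CD14+CD26+ cells, which behave as DCs: they depend on FLT3L and induce Th17 cells in culture. Let M be the CD14+CD26− cells, which behave as macrophages: they are vacuolated, more phagocytic and largely spared by FLT3L loss. The precursors of D and M are not established, but the arithmetic does not depend on them.

We want C + D. Because M lacks CD64, the draft gate gives G = C + D + M, which is too large by M. Excluding F4/80 or CD88 does not help, since M lacks those too. Excluding CD14 gives C alone, which is too small by D.

Could we subtract a constant? D + M is roughly 30% of G, but that estimate does not give M alone, and we cannot assume it is the same at both ages. We need two measurements in each animal: CD14 to separate C from D and M, and CD26 to separate D from M.

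The procedure follows.

1. Stain CD14 and CD26 together, keeping CD14 out of the dump channel. Include a CD26 isotype control.
2. From live MHCII+ cells, exclude those expressing Ly6C, CD64 or CD88.
3. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells.
4. Plot CD14 against CD26 and draw the three gates.
5. For each, calculate cells per segment = (cell events ÷ bead events) × beads added ÷ fraction of the digest stained.

Use the same distal region throughout, since composition varies along the colon. Compare C, D and M separately between ages, and report C + D as this gate's DC count.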